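## A TRPM5 blocker can raise the sodium signal

The usual test of whether a channel contributes to sodium entry is to add its blocker and look for a smaller response. In assays with the sodium dye SBFI, this can make you dismiss a channel that matters.

In HGT-1 gastric cells, the TRPM5 blocker triphenylphosphine oxide (TPPO), alone at 500 μM, raises the signal about as much as the bitter-receptor agonist caffeine does. Together they give about double the response. Yet caffeine's signal reflects sodium entry that depends substantially on TRPM5 and TRPM4: knocking down either removes most of it. A signal that fails to fall with TPPO therefore does not exclude TRPM5.

One possible explanation is that TPPO acts on other ion channels, although its solvent could also be responsible.

## Watch what the blocker does alone

The warning sign is a blocker that moves the signal without agonist. Nicotine, another TRPM5 inhibitor, roughly halves the caffeine response at 5 μM, in line with knockdown. It also lowers the resting signal, leaving unclear how much of that reduction is a baseline shift. The TRPM4 blocker 9-phenanthrol has a different problem: it overlaps SBFI's spectrum and does not wash out fully.

## How far the problem reaches

These baseline shifts are known for one cell line at the doses above. With other cells, doses, blockers or sodium readouts, run the check below before trusting the result. Blockers do give the expected answer for caffeine-evoked proton secretion in the same cells, where antagonists of either channel reduce the response, as knockdown does.

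## Choosing between blocker and knockdown

In one experiment, run matched solvent, agonist, blocker alone and blocker plus agonist, using your planned blocker dose and two lower ones. In fluorescence assays, include dye-free blocker wells to look for spectral overlap like that of 9-phenanthrol. Look for a dose that should still block the channel but leaves baseline and background unchanged.

Knockdown is a workable alternative, though not known to be generally more accurate. Silence TRPM4 and TRPM5 separately with siRNA, verify each knockdown, and compare agonist responses with mock and non-targeting controls. Partial silencing can suffice: about 40% for TRPM4 and 70% for TRPM5.

If a blocker dose passes the check, try it first as supporting evidence, comparing combination minus blocker with agonist minus solvent. If none passes, use verified knockdown or another readout.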